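Eighteen daltons too light: that is how the cyclic peptide lactazole mostly comes out when enzymatic dehydration is taken to completion before ring closure. A site that normally escapes probably gets time to lose water.

My other reading concerns polymers linked with 1,3-diaminopropane. Beyond roughly matched proportions, extra linker lowers their softening temperature, probably by curling into rings that waste attachment sites. Both chemistries have an optimum that thoroughness overshoots.

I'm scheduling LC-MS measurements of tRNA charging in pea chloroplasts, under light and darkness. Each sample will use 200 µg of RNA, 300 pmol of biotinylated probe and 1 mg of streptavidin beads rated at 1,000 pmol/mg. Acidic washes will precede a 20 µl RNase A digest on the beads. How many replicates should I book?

That depends on signal, and my capture step may overshoot too, with capacity above three times the probe. Beads stand where the extra linker or prolonged dehydration stood, and released acyl-adenosine is the yield at risk. I could spend replicates compensating for needlessly faint peaks and still miss a light response.

Surplus beads can take away most of the signal in small digests, probably by slowing digestion. For my material that's only a suspicion, so I'll book nine pilot runs first. A 1.25-fold margin requires about 0.38 mg, and I'll test half, once and twice that in triplicate. I'll fix the smallest mass near the maximum, add RNA if necessary, and only then estimate replicate numbers from independent preparations.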